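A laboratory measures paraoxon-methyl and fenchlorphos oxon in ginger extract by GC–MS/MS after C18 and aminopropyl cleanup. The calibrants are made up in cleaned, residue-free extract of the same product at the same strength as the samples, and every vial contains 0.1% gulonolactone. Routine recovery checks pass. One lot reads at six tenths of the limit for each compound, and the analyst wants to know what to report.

The usual calculation divides peak area by calibration slope, which fails if samples and calibrants respond differently. Write the sample area as k × m × c, where k is the solvent slope, m the matrix factor and c the concentration. Solvent calibration returns m × c. For these two oxons in herbal extract with gulonolactone, m can be about one half.

Here, however, the calibrants contain the same extract and protectant. Their slope is k × m, so division returns c. Report both readings as below the limit, without doubling them.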